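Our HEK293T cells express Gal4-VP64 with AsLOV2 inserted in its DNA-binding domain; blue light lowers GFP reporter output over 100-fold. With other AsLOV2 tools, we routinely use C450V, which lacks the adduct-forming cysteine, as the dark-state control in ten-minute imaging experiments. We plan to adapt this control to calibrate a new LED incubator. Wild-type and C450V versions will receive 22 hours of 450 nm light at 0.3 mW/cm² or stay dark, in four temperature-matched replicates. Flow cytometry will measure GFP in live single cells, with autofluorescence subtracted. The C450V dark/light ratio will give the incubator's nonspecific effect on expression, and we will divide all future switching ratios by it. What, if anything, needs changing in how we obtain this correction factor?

The correction is valid only if the control experiences the incubator's general effects on expression while having no light response of its own.

Heating is addressed by temperature matching, and dead cells and autofluorescence by gating and subtraction. Blue light may also bleach GFP or generate toxic products from riboflavin in the medium. Those effects are shared with the wild type and are what the factor is meant to capture.

That leaves C450V itself. The mutation prevents formation of the cysteine adduct, but the domain still binds flavin and absorbs blue light. Without the cysteine, excited flavin can be reduced to a neutral semiquinone. This protonates the same N5 position as adduct formation and can drive a similar conformational change. The flavin can also generate reactive oxygen species inside a domain inserted directly into the DNA-binding region. Either route could lower Gal4 activity specifically, though results differ between labs on whether C450V retains a light response.

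The dose determines whether this can be neglected. Over 22 hours, 0.3 mW/cm² delivers about 24 J/cm², or roughly 5 × 10¹⁹ photons/cm². With a flavin absorption cross-section near 5 × 10⁻¹⁷ cm², each domain is excited about twice a minute, amounting to thousands of excitations for one present throughout. Even inefficient photochemistry could therefore matter, and good behavior of other constructs over ten minutes does not exclude it.

The size of any C450V response is unmeasured, but the proposed design cannot distinguish it from an incubator effect. If residual switching lowered GFP threefold, for example, every future switching ratio would be understated threefold, and all four replicates would agree on the error.

The control should therefore be changed. Obtain the factor from the dark/light ratio of Gal4-VP64 with no LOV domain, using the same reporter, medium and 22-hour exposure, with DNA input adjusted to give GFP output comparable to the dark wild type. C450V should not supply the divisor.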